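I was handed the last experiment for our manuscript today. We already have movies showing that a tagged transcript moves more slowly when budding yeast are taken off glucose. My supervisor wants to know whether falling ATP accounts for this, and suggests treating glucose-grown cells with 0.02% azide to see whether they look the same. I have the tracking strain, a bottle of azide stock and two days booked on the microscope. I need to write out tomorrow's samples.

My first impulse is to pipette azide into the flask. That would probably slow the transcript about as much as starvation does, and I would wrongly call the question settled. The same dose after a sugar-free wash gives only about half that slowing, despite starvation-like ATP. Direct addition acidifies cells more, which could explain the difference.

So I must choose the delivery deliberately. I will wash log-phase cells five times without sugar, spinning for one to two minutes, resuspend in 2% glucose medium with 0.02% azide, and wait 30 minutes. Untreated, starved, washed-then-refed and directly dosed samples will run alongside at one medium pH. Transcripts vary in acid sensitivity and the evidence is narrow, so I need my own comparison.

Each sample needs luciferase ATP, calibrated pHluorin and volume readings. I will film at 0.5-second intervals for a minute, fit K over ten lags of ensemble mean square displacement, and report 1 − K(treated)/K(untreated).

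On day two I will match pH with sorbate and shrinkage with 0.4–0.8 M NaCl. If either reproduces the slowing, I needn't invoke ATP.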